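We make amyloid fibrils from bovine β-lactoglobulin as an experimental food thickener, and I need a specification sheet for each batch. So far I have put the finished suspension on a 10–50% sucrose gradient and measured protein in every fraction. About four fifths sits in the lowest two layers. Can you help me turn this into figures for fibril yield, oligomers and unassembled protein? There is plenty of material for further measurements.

Quoting four fifths as the yield could credit the batch with fibrils it does not contain, since dense oligomers may occupy the same layers. This behaviour is known chiefly from one synuclein variant, so check whether it applies to your milk protein.

Start by spinning resuspended product in its own buffer, free of sucrose, at 100,000g for half an hour. The aim is to remove fibrils while oligomers stay in the liquid. Measure the concentration before and after, and call the proportion remaining s. Your yield is 100(1 − s)%.

Transfer the liquid promptly to your gradient for four hours at 113,000g, alongside unassembled protein. If m is the volume-corrected share recovered in that control's zone, list 100sm% as unassembled and 100s(1 − m)% as oligomer, however deep it runs.

Validate the first spin with known β-lactoglobulin fibrils, and examine the supernatant gradient's bottom fraction by negative-stain microscopy. Short fibrils there mean that you need to pellet for longer. Look at the pellet as well, and label it "pelletable material" on the sheet unless it is clearly fibrillar.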